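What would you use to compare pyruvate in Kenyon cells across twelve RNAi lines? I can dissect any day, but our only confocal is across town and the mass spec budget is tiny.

I'd use the FRET pyruvate sensor Pyronic, expressed in Kenyon cells, fix the brains in your lab and take slides across town. It gives you cell specificity without mass spec, and the ratio largely corrects for expression differences between lines. Relative differences can survive brief cold fixation, possibly because it holds the sensor's conformation.

Build one stock carrying UAS-Pyronic and a driver such as OK107 or R13F02-GAL4, then cross it to each RNAi line. Include a background-matched control RNAi, so the UAS dose is equal, and a knockdown expected to raise pyruvate, such as pyruvate dehydrogenase or the mitochondrial pyruvate carrier.

Dissect in PBS and fix immediately in ice-cold 4% PFA for an identical 30 to 45 minutes, since brains left in saline will drift metabolically. Rinse and mount in one medium. Excite at about 440 or 458 nm, collect mTFP and Venus, and compare background-subtracted mTFP/Venus, which rises with pyruvate. Measure each lobe separately, since pooling can hide a local change.

Fixation may shrink the response, and slide life is uncertain. First incubate brains with 0 or 10 mM pyruvate, fix them, and check that they still differ after your intended storage, such as overnight in the dark at 4°C. If they don't, take live flies over a day early and dissect beside the microscope, allowing each brain ten minutes in saline.

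Screen six to eight brains per line, with three or four lines plus controls per batch, interleaved and dissected at the same time of day. Batches can share a trip if your storage check covers the wait. Retest hits with a fresh cross and an independent RNAi.

If your building has a widefield fluorescence microscope with a decent camera and CFP/YFP FRET filters, try that first. The mushroom body is large and bright enough that you may not need a confocal. PyronicSF offers a bigger response live with ordinary GFP optics, but needs a reference fluorophore, is more vulnerable to pH differences, and would need its own fixation check.

Save the mass spec for your best one or two hits, using pan-neuronal knockdown, since a change confined to Kenyon cells would be diluted in whole heads.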